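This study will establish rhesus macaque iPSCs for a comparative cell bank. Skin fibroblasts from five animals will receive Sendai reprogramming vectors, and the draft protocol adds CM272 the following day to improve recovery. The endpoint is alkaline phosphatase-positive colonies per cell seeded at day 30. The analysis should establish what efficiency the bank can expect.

The protocol pairs a replicating RNA vector with a drug that induces interferon genes. In human fibroblasts, this pairing can eliminate colonies, probably through vector suppression, even though CM272 improves lentiviral and episomal yields. Additional wells would fail alike. We will therefore derive the bank, and estimate its efficiency, without CM272. Because the evidence is thin and applying it to macaques is a precaution, three drug wells and three vehicle wells will be analysed separately for colonies, interferon genes, early vector RNA and viability. Vector loss from healthy cells would suggest antiviral restriction.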